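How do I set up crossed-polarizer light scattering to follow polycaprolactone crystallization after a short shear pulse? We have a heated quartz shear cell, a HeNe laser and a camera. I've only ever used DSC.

Line up the laser, polarizer, cell, crossed analyzer and a white screen with a beam stop, then photograph the screen. Start with it 20 to 30 cm from the sample, moving it back for larger spherulites, and calibrate angles with a grating.

- Load a bubble-free film 100 to 200 microns thick to limit multiple scattering.
- Hold at 90 to 100 °C for five minutes to erase thermal history. Adjust the analyzer for extinction and record a melt background.
- Cool to about 42 to 46 °C, choosing a temperature where your isothermal DSC half-time is 10 to 30 minutes.
- Run an unsheared control, then try 10/s for 5 seconds, exploring 1 to 100/s and remelting between runs.
- Record every 1 to 5 seconds with fixed exposure and gain, avoiding saturation.

Spherulites give a four-leaf clover. Their radius is about 4.1/q at the lobe maximum, where q = (4π/λ)sin(θ/2) and θ is the scattering angle. A streak perpendicular to flow suggests oriented structures, often clearer with the polarizers at 45° to flow. The windows can also produce streaks, and the pulse moves a new patch into the beam, so first check the empty cell at several plate positions and clean it if any appear.

Plot background-subtracted total intensity against time to compare onsets. Unlike integrated DSC heat flow, it isn't proportional to crystallinity and can fall as the film turns cloudy. Check the actual sample temperature with a thermocouple, since one degree noticeably changes the kinetics.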